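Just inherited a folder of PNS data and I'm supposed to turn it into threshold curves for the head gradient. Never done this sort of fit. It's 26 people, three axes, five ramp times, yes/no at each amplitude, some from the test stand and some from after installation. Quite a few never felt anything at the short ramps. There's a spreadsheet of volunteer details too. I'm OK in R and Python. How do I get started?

Start by making one row per person, axis, ramp time and setup, with the highest amplitude not felt and the lowest felt. Keep the "never felt" cases as right-censored at the maximum tested, because dropping them biases thresholds low. Check whether amplitudes are zero-to-peak or peak-to-peak.

Plot threshold against ramp time for each axis, expecting roughly a straight line: G = Gmin + SRmin × ramp time. Fit that in R with brms, using interval censoring, lognormal errors and a random effect per person. If responses flip back and forth, use mixed logistic regression on the raw trials.

Give each axis its own terms for setup, age and, if recorded, head position. Older volunteers and footward positioning can inflate thresholds, especially left-right in asymmetric coils, so pool setups only if they agree after adjustment. Otherwise use the installed data. Report the median and 10th percentile curves with intervals for your intended ages and deepest head position, marking mostly censored regions as extrapolation.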